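Dear student,

Many processes give their best return when driven moderately, and give less when driven harder. Biochemists meet this when they use a DNA-bound protein as bait to collect its partners from a cell extract. Extra bait can bring back fewer partners, possibly because some comes loose and holds them in solution. A faint result may therefore call for a smaller input, though instinct says to add more.

Keep that in mind as we turn to your project.

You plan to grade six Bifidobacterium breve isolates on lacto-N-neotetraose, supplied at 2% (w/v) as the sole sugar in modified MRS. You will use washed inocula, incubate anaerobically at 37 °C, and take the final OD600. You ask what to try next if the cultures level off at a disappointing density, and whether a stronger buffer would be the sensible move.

Your design has one generous input and nothing smaller beside it, so it cannot tell you which side of an optimum you are on. The sugar corresponds to the bait, and biomass to the recovered partners. If you have overshot, capable isolates will look mediocre, and you could spend weeks on buffers.

The explanation involving loose bait doesn't transfer to bacteria, but the pattern may. In one B. infantis strain, 2% 2′-fucosyllactose gives little more than half the yield available at 0.4–0.8%, and nobody knows why. For your species and sugar, this is only a suspicion.

Since more oligosaccharide can mean less biomass, lower the sugar before blaming acid. Try 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in biological triplicate, holding inoculum and medium strength constant, with no-sugar and lactose controls. Follow the curves for about 72 hours. A simple acid ceiling should make yield level off as sugar rises. If it peaks and falls instead, confirm the peak in a fresh run and grade the isolate there.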